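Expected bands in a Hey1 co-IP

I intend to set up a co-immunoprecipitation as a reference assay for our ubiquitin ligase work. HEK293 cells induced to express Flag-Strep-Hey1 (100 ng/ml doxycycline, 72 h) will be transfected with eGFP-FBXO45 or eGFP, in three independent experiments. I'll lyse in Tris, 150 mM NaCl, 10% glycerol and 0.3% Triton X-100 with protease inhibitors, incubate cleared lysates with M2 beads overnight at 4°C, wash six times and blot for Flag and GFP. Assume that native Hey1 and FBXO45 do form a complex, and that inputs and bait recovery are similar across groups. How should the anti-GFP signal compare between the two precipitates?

The anti-GFP signal should be much stronger in the eGFP-FBXO45 precipitate. M2 beads capture Flag-Strep-Hey1, and associated FBXO45 should come with it, giving a band at roughly 58 kDa. Free eGFP, at about 27 kDa, should be clear in the input but absent or faint in its precipitate.

That result could be lost if the tags blocked binding or the complex fell apart during handling. However, Flag-Strep is small, and nothing here suggests that eGFP covers the binding surface. Physiological salt, glycerol and 0.3% Triton at 4°C are mild conditions, and overexpression of both partners favours association. Six washes may cost some yield, but should also clear free eGFP. Degradation of Hey1 by the ligase might matter if it depleted the bait, but your similar bait recovery rules that out as a source of difference.

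The straightforward expectation therefore holds. Across the three experiments, you should see eGFP-FBXO45 reproducibly enriched with Hey1, and little or no GFP signal in the control precipitate.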